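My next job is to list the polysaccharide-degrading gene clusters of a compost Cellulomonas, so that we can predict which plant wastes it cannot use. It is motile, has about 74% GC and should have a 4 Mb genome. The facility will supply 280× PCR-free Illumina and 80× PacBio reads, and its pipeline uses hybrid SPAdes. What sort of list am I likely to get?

Although there are two instruments, one gets the first say over what exists. Whenever a mixture passes through a step with favourites, the unfavoured members fade, and the output can still look excellent. I remember that a reptile blood PCR can give a clean sequence for one parasite while concealing another that it amplifies less well.

Here the first say belongs to the Illumina graph, with PacBio reads mostly choosing paths through it. At extreme GC, hybrids made with nanopore reads can lose entire clusters, probably because even deep PCR-free libraries underrepresent some regions. Changing the long-read instrument leaves that graph unchanged. I therefore suspect a short list, which would have us dismiss usable feedstocks.

I can't assume it, because this is another genus and platform, and other groups get nearly complete hybrids at 30–68% GC. To find out, I'll assemble the PacBio reads by themselves, polish with short reads if indels remain, and align the nucleotide sequences against the hybrid. Extra regions with normal long-read depth but little Illumina depth would suggest bias. I'll mark a cluster absent only if the long-read assembly and raw reads concur.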